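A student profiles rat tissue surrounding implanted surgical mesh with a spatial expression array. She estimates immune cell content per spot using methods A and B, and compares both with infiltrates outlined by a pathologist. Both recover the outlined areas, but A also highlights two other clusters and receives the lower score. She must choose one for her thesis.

**1. Has she shown that B is better?**

No. Annotators can overlook entire infiltrates, so A may have been penalized for correct detections.

**2. What should she do before counting unmarked spots as negative?**

She should pool both methods' high unmarked spots, add equally many random spots plus outlined controls, and have a second, blinded pathologist grade the shuffled crops.

**3. How should she interpret the grades?**

Candidates that exceed random spots and resemble outlined controls point to missed infiltrates. Candidates that resemble random spots suggest real false positives.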